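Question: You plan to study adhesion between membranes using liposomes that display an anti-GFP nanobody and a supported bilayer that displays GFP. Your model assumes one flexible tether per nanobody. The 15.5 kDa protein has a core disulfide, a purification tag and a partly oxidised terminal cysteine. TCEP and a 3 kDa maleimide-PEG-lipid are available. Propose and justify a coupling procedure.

Model answer: The procedure needs an activation step, and it is tempting to drive this hard to ensure completion. However, the wanted product is often greatest at an intermediate setting, because harsher ones open other routes. An unrelated example of such a peak is the gum bacterium Porphyromonas gingivalis, which for unexplained reasons can form less biofilm from a heavy inoculum than from a light one.

Here the settings are TCEP exposure and maleimide density, and the other route runs through the core disulfide. If it opens, three thiols become available, and adhesion by multiply pinned proteins would be wrongly interpreted with a single-tether model.

Being buried does not reliably shield this bond. Treatment with 200-fold TCEP for 15 minutes at room temperature, followed by 8 mol% maleimide liposomes, can give a band near 25 kDa, as three lipids would.

I would therefore use 200-fold TCEP for 15 minutes on ice, or 5 at room temperature, and spin-desalt immediately. I would couple at pH 7.4 to liposomes with 4 mol% maleimide-lipid and 4 mol% methoxy-PEG-lipid. Before dialysis, a gel should show mostly 18.5 kDa conjugate and little free protein. Because the model depends on the exact tether count, I would confirm it by mass spectrometry.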